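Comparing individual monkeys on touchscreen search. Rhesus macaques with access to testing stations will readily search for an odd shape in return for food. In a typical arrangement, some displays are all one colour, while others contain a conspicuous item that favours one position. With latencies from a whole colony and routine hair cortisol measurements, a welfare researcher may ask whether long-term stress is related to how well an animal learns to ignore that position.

A quick correlation with cortisol could label a distractible monkey a good learner. The usual suppression score, S, is mean correct latency with the distractor at rare positions minus that at the favoured position. It tends to be larger in animals that lose more time to distractors, and so carries their other characteristics with it.

The single-colour displays supply the remedy. Subtract their latency from rare-position latency to obtain capture, C, using different rare-position trials from those in S. With cortisol as Y, report intervals for both rSY and the partial correlation:

(rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].

A few exceptional animals can also create most of the score's apparent reliability. Correlate random within-condition halves repeatedly and correct with 2r/(1+r). Then repeat this, and the cortisol analysis, omitting animals whose odd and even scores lie beyond a squared robust distance of 13.8. Show both versions, because exceptional animals may be real.

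Only a relationship that outlasts adjustment and omission points specifically to learning. This guidance rests on human data, so examine rSC and reliability in each colony.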